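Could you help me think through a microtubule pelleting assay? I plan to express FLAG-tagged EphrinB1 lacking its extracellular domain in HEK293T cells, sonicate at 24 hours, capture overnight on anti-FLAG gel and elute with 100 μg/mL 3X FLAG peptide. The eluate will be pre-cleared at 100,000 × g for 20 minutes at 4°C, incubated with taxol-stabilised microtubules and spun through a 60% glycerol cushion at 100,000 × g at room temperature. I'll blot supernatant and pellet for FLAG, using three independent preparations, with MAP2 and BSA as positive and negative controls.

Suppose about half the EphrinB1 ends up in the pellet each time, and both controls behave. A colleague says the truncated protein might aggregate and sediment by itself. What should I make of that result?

I'll follow the protein from the cell to the blot. Removing the extracellular domain presumably leaves the transmembrane helix, so sonication could release it in membrane fragments or sticky clusters as well as in soluble form. Any of these could survive FLAG capture and gentle peptide elution, so your colleague's concern is reasonable, and soluble BSA doesn't address it.

But then I reach the pre-clear. Material that sediments readily at 100,000 × g is left behind there, and the assay spin is a harder journey, through dense, viscous glycerol. To explain the result, half of the cleared protein would have to form large new aggregates during the incubation, in all three preparations. Warming or diluting out any detergent could cause some, but I think that much is unlikely for a dilute protein that has stayed soluble through overnight capture and ultracentrifugation. Simple trapping or carryover should have brought BSA down too.

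What else travels with it? A single FLAG purification can retain HEK293T binding partners, and one could bridge EphrinB1 to microtubules. The FLAG blot would look identical, so this limits the claim without undoing the association.

I would read the result as real association of the soluble, truncated EphrinB1 with microtubules in vitro, with self-aggregation an unlikely explanation. I'd include a tube without microtubules, matched for buffer, taxol and temperature, to show this directly, expecting FLAG to stay in the supernatant. The half refers only to protein surviving the pre-clear, and claiming direct binding would need a preparation free of partners.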